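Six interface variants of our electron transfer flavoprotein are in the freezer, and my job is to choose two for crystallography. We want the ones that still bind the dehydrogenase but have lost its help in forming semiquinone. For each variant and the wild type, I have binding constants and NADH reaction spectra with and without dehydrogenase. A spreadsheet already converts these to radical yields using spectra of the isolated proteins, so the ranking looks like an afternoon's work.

The shortlist depends on those yields, and the spreadsheet assumes that docking leaves the semiquinone spectrum alone. Docking can dim the radical even as it promotes its formation. A fully responsive variant could therefore look unresponsive, and I would crystallize the wrong protein. This behavior is documented for only one protein pair, and interface changes might alter it, so I cannot borrow one correction for all six.

For each protein, I need to titrate anaerobically with dithionite to the 377 nm maximum, then add dehydrogenase at the assay concentration with no more reductant. Subtracting the dilution-corrected separate spectra gives the optical change. I will check that the dehydrogenase stays oxidized and use electron paramagnetic resonance (EPR) to rule out radical loss.

The ranking itself will come from EPR of matched frozen endpoints. Using fixed, nonsaturating settings, I will calibrate double integrals against known spin concentrations, allow for resting signals, and calculate yield with partner minus yield without it. Binders whose gain has fallen furthest below the wild type's go forward. These endpoints will say nothing about rates.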